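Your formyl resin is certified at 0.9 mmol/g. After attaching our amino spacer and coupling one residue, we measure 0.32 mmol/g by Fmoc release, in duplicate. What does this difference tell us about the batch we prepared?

Your batch most likely carries the Fmoc residue on about half of the original sites, so the shortfall is smaller than it looks. The certificate refers to the starting resin, which gains weight as you build on it. Assuming a net addition of 400 to 500 g/mol, complete conversion would give 0.62 to 0.66 mmol/g. For your own figure, divide 0.9 by (1 + 0.0009 × added molar mass).

The number alone cannot say which step fell short. Incomplete acylation of the hindered secondary amine is my first suspect, followed by incomplete reductive amination. If the spacer was an unprotected diamine, it may also have bridged two sites. Duplicates can share a bias, so check that the resin was dried to constant weight.

Test a few beads with chloranil and a few with dinitrophenylhydrazine, using starting resin for comparison. Free secondary amine calls for recoupling with 5 equivalents of amino acid, 4.9 of HATU and 10 of DIPEA. Residual aldehyde means the next batch needs a repeated reductive amination with 10 equivalents of spacer.

If recoupling leaves the loading unchanged and a test cleavage looks clean, cap with acetic anhydride and DIPEA and carry on, calculating from 0.32 mmol/g. That is a useful loading for most peptide work.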